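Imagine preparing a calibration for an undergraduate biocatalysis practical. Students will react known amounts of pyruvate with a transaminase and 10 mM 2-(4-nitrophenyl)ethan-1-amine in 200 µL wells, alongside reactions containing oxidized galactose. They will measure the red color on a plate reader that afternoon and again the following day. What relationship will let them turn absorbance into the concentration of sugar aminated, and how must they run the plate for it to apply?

Each acceptor molecule aminated uses one donor molecule, and the spent donor gives rise to a red solid. A pyruvate standard reacted to completion therefore represents a known amount of transamination.

Because the color is solid, the usual law for dissolved dyes cannot simply be assumed. Shaking the plate upside down under clear adhesive film, at 37 °C and 600 rpm, assembles it into a transparent layer on that film. From 0.1 to 1.0 mM consumed pyruvate, absorbance at 440 nm then approximately follows

A − A(blank) = mc + b.

Fit m and b to standards that have finished reacting over 24 h. An unknown within that range has

c = [A − A(blank) − b]/m.

Volume sets how much solid a given concentration supplies, and the film collects it, so both must match the standards. The layer also holds the earlier product, which resuspending and resealing would forfeit. Have students keep one seal for both days, read upright through it at nine positions per well, average those values and invert the plate again.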